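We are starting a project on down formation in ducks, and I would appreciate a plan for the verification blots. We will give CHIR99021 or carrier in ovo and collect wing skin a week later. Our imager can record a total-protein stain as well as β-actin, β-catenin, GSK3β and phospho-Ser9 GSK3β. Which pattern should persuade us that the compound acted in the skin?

Look first for more β-catenin, and leave GSK3β out of the verdict. It is natural to expect an inhibitor to change activity while leaving its target's band alone. In embryonic goose skin, however, total GSK3β reads low from four to twelve days after a dose, for unknown reasons, and later returns to control levels or exceeds them. Ducks may or may not follow suit, so find out at your own dose and harvest time.

Run replicate treated and carrier embryos together. Divide GSK3β and β-catenin separately by β-actin, and use the stain to check that actin hasn't shifted. Never use GSK3β to correct loading.

Present the phospho and total bands individually, since a lower total raises their ratio even when the phospho band is unchanged. Ser9 phosphorylation isn't needed for this drug to act.

Then see whether treated β-catenin lies beyond the variation among carrier embryos. If that is unclear, add LEF1 and c-Myc. Accept the treatment when the downstream proteins rise with comparable loading, whichever way GSK3β moves.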